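A hasty reader, seeing the β-galactosidase stain for senescence vanish after bafilomycin treatment, would declare the senescent cells gone. Yet they remain enlarged and retain arrest markers. The drug, a lysosome inhibitor, probably disrupts the enzyme that generates the stain.

Oxidants can similarly make a bacterial promoter seem weakly induced when its activity is read through a reporter enzyme, probably by damaging that enzyme or impairing its production. In each case, the treatment apparently interferes with the reporting itself.

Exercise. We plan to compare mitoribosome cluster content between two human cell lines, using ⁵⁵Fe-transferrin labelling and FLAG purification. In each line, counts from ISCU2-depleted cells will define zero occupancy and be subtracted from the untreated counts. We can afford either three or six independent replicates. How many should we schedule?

Solution. The zero comes from a treatment that also alters label handling, and replication cannot remove a systematic shift. ISCU2 depletion stands where bafilomycin and oxidants stood, with iron supply as the disturbed step. Here, though, the error runs upward: mitochondria accumulate iron, which probably reaches the resin as aggregates. Subtraction could give negative cluster contents.

Fix the zero first, because ISCU2 depletion can raise counts from particles with genuine clusters. Not every laboratory sees this, so check lysate iron and control-resin counts under knockdown in both lines. Measure background with an unrelated tagged mitochondrial protein, and establish specificity by depleting the ligating subunits of every cluster. Require similar lysate ⁵⁵Fe per milligram, blot for bait and partners, and choose the replicate number from that pilot's scatter.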